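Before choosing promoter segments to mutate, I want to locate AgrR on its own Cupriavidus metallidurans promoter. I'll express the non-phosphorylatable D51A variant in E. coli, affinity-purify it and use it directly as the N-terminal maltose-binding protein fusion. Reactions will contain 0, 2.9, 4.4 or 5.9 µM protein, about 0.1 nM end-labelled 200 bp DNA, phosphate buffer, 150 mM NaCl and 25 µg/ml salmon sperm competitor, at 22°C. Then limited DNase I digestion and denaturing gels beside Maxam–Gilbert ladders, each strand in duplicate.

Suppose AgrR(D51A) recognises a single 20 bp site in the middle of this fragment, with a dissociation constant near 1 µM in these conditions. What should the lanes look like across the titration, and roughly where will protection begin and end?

Let's put occupancy on the board first. Protein vastly exceeds probe, so the bound fraction is P/(P + Kd), giving about 74%, 81% and 86%. Cutting within the site should fall to roughly 26%, 19% and 14% of the control. Could the competitor upset that? It supplies about 40 µM base pairs, but our Kd applies to these conditions, so we shouldn't count its effect twice.

Now, what else differs from the zero lane? We add storage buffer and micromolar protein, which might slow DNase I. Mimicking our footprint would take fourfold or greater inhibition confined to one stretch, whereas buffer effects would alter the whole lane. We can match the buffer and normalise to flanking bands.

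We also add maltose-binding protein. It is bulky, but has no appreciable DNA affinity, so it might shade a few neighbouring bases without relocating the site. Finally, our ladder differs chemically from our samples. With a 5′ label, Maxam–Gilbert fragments lack the attacked nucleoside and end in phosphate, so they run roughly one to two bases ahead of the corresponding DNase products. That is small and correctable.

So we expect a full, uneven ladder without protein, and one clear central window already at 2.9 µM, deepening only slightly at 4.4 and 5.9 µM. Flanking bands should persist, perhaps with hypersensitive ones at the edges. Because DNase I needs room to cut, a site at positions 91–110 should give roughly 25–30 protected bases, from about 86 to 115, staggered by a few bases between strands. We would mutate the central 20 bp.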